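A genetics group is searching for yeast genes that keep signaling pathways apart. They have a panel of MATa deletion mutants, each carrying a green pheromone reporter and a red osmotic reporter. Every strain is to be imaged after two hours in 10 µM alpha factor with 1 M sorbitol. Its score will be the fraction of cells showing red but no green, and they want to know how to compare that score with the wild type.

Measure each strain's dead fraction under the combined stimulus, using 0.75 M KCl in place of sorbitol. The reason follows from what enters the score.

Let d be the dead fraction, p the fraction of living cells that are truly red-only, and q the fraction of dead cells that look red-only. The observed score is

R = (1 − d)p + dq.

Because dead cells stop producing reporter and can fluoresce red, q may be large. Sorbitol plus pheromone can bring d to roughly a third, so R could approach a third even when p is zero. A mutation that merely changes survival would then pass for a signaling hit. KCl typically holds d to several percent, but that expectation comes from one background and may fail in mutants.

For each strain, therefore, stain untreated, singly treated and doubly treated samples with 0.01% methylene blue, and count the blue fraction among several hundred cells. Use reporter-free controls to detect false red. Exclude dead cells independently of reporter color, rank strains by p, and list d alongside.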